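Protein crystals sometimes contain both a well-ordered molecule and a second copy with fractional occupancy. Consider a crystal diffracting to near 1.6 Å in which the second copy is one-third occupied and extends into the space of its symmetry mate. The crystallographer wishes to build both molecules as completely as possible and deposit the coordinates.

Such overlap probably reflects random disorder within a sparsely filled layer. Direct building is hampered by density of one-third strength superimposed on the mate's.

Once twinning, incorrect symmetry and superlattice reflections are excluded, one procedure is to triple an axis that allows clash-free packing. The temporary model contains three translated ordered molecules and one overlapping molecule at full occupancy. For the a axis, data are reindexed as (3h, k, l), and free-R flags are extended to every reflection, with earlier assignments preserved. REFMAC5 substitutes model values for the unmeasured two-thirds, thereby separating the densities. No experimental information is gained, and the difference map retains its original periodicity, so rebuilding demands extensive validation.

At other occupancies, at lower resolution or without an ordered copy, a matched supercell merits a trial first. Omit a few confidently placed residues, mis-set some rotamers, and compare recovery by both routes in the true cell with the same free set.

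For the present crystal, build in the tripled cell, collapse with the overlapping molecule at 0.33, and refine, judge and deposit against the original data.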